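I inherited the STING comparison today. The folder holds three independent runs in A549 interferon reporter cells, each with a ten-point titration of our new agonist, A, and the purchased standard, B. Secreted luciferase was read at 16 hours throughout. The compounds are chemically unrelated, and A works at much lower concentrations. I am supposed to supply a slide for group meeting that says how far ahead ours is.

I could divide the midpoints now, but all three runs stopped the clock at the same moment. Their agreement cannot tell me whether either curve was still moving. With a reporter that piles up, a slow compound can slide left by a couple of orders of magnitude while a quick one stays almost still. That scale rests on little evidence, so I have to measure it here.

I will set up matched 8-hour and 24-hour plates, add two logs of dilution, and verify both early plateaus. Each independent run gives me EC50_B/EC50_A at both times, plus each compound's shift, S = early EC50/late EC50. If the confidence interval for log(S_A/S_B) excludes zero, I will sample more times and show every ratio with its hour.

I also need an early phospho-STING time course, corrected for loading, at each 16-hour EC80. A lag would not tell me its cause, since A might be slow merely from being dilute.

For now, my slide will say, "This gap was measured at 16 hours and could be very different at other times."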